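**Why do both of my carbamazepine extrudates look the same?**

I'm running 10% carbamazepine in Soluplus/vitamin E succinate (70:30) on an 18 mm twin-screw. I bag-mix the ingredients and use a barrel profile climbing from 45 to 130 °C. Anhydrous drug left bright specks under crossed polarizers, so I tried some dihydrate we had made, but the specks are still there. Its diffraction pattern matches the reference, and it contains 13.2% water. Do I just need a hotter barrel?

**Best answer**

Matching specks can arise because both powders have become anhydrous crystals by the time your polymer flows. The dihydrate sheds water at 40–80 °C and can turn disordered, but it crystallizes again around 85–90 °C, when your carrier is barely melted. To catch it in between, stop bag-mixing the drug and knead it into carrier that you have already melted and cooled.

1. Check your batch by calorimetry for an exotherm after dehydration. Diffraction cannot tell you whether the disordered stage will occur. If the exotherm is missing, slurry the drug in water for 48 hours and recheck.

2. Send just the Soluplus and vitamin E succinate down the main throat, through two kneading blocks at 140 °C.

3. Set everything from a downstream drug port through the die to about 60 °C. Measure the incoming melt, as it can sit 5–10 °C above the setting. Watch torque and use rheometry to adjust the plasticizer for about 1,000–10,000 Pa·s. Don't expect the hydrate's water to thin it.

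4. Add the dihydrate at that port with another feeder. Divide the desired dry drug rate by one minus the water fraction. For 6 g/min of dry product, you need 6 × 0.10 / 0.868 = 0.69 g/min, plus 5.4 g/min of carrier. Don't let the powder dry out, or you will be feeding seed crystals.

5. Fit a 90° kneading block right after the port, because drug that merely rides along on the melt can recrystallize even at 60 °C. Finish with long-pitch conveying elements. Try 200 rpm, aiming for roughly one minute to the die.

6. Repeat with anhydrous drug and compare under your polarizers. Tackle leftover specks with earlier, stronger kneading or less drug before trying heat.

Expect crystals if you push loading to around a quarter. Other plasticizers, especially TPGS or polyethylene glycol, need separate evaluation, and you will have to establish moisture content, dissolution and shelf stability yourself.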